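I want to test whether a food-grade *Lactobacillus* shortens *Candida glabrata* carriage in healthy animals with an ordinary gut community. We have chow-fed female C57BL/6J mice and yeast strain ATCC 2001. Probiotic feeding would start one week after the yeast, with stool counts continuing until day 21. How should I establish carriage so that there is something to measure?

Most people would add antibiotics, but that would disrupt the community you need. First pilot yeast alone in several cages on plain water, gavaging 10⁸ cells once. Roughly 10³ CFU/g can remain in the cecum at three weeks, although that is established at just one facility. Elsewhere, for reasons unknown, the yeast can disappear within 2–6 days, before your probiotic would start. Plate stool homogenates undiluted throughout, adding cecum on day 21. Test the probiotic only if most mice plateau and stay positive, with saline controls negative, and always include a yeast-only group.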